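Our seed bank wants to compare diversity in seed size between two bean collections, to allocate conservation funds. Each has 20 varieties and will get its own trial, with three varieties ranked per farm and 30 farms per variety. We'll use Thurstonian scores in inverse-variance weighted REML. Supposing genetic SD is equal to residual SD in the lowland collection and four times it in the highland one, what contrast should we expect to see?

Best answer. Probably less than fourfold. You are comparing two spreads with a method whose information runs out as differences grow. Once something wins nearly every contest, being still further ahead scarcely changes its record. Its position is then poorly determined, and an analysis that trusts well-determined values pays it little attention. Wide distributions lose more this way than narrow ones, so identical protocols don't make the errors cancel.

Your lowland beans will trade places often enough to give an estimate near one. The largest and smallest highland beans will rarely do so, leaving them with huge variances and next to no weight. Any that always win or lose will have no finite score at all. The highland collection will tend to look less diverse than it is, and could be underfunded, although its varieties will be well ordered.

This underestimation sets in at around twice the residual SD when replication is limited, and there is no general factor to correct it. Keep 30 farms per variety for the lowland set, but allow for more than 100 for the highland set. To fix the number, generate data at ratios of four and above, reduce them to ranks and put them through both stages. If you can't afford a design that recovers the true spread, report the highland order alone and keep the SD contrast out of the funding formula.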